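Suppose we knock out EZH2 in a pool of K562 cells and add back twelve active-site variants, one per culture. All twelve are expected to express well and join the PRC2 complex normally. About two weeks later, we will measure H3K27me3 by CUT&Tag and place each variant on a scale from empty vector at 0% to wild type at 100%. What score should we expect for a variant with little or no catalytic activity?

Expect an inactive variant to score below zero, while a weak one can look inactive.

To see why, call the normalized signals W for wild type, E for empty vector and D for a catalytically dead rescue. In bulk K562 knockouts at day 14, empty vector keeps more H3K27me3 than dead EZH2 Y731F, so E exceeds D. Possible reasons include EZH1 compensation and leftover EZH2 that the dead protein suppresses.

A variant that shares the dead rescue's background and restores a fraction a of the wild-type contribution gives

S = D + a(W − D).

Subtracting empty vector leaves

S − E = a(W − D) − (E − D).

The planned score is therefore negative when a is zero, and reaches zero only when the variant has made up the whole gap. Solving the first equation for a gives the score we want:

Activity (%) = 100 × (S − D)/(W − D).

Add an expression-matched Y731F arm and measure both baselines. If they agree, use either. If E is higher, score from D and report empty vector alongside.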